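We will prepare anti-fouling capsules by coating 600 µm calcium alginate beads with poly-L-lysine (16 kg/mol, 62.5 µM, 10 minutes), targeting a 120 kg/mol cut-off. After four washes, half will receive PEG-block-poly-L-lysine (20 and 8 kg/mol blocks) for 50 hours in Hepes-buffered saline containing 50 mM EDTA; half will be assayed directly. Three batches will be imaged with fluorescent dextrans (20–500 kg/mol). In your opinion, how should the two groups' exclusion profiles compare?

Consider what one bead goes through. During the first ten minutes, poly-L-lysine binds its outer alginate, forming a thin membrane supported by a calcium-crosslinked core. A control bead is measured in that state.

Its partner enters 50 mM EDTA, which passes easily through the membrane and strips out the calcium within minutes to tens of minutes. The core liquefies. Trapped alginate and its counterions draw in water, with no gel network left to resist. The polylysine–alginate shell can survive chelation, but it now spends two days under tension, stretching and possibly tearing.

Could the arriving copolymer tighten or disrupt that shell? Its short lysine block should mostly bind spare surface charges, a modest change unlikely to offset the loss of the supporting gel.

I would therefore expect different profiles. If you hit your target, controls should admit 20–70 kg/mol dextrans and largely exclude those of 150 and above. The treated capsules will probably be swollen and leakier, with any ruptured ones admitting even 500 kg/mol, although the size of the shift needs measuring. That difference would chiefly reflect the EDTA. Replace it with about 2.5 mM CaCl2, include a 50-hour buffer-only group, and record diameters and breakage.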